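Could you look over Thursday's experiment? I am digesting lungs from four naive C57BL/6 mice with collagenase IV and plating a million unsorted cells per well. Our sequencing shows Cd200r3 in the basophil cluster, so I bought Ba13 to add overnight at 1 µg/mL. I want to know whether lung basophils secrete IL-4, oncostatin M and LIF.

Make the anti-FcεRIα antibody MAR-1, at 1 µg/mL, your main stimulus. Despite that transcript, your dose of Ba13 can leave all three cytokines at control levels in lung digests, making responsive basophils look inactive. MAR-1 can induce all three from naive lung without priming.

Harvest at 3 hours, when background is lower, because LIF is no longer elevated by 24. Include unstimulated and isotype wells, and take IL-4 above isotype as evidence of activation. Results vary between labs, so run your Ba13 alongside to check this in your hands.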